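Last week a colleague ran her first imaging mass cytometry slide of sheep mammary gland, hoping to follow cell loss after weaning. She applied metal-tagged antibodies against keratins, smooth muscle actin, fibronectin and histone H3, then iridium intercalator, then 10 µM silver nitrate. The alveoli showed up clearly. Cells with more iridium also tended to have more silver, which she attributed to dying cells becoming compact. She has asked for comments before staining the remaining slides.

The remaining slides should receive no silver nitrate. On iridium-stained material, even her low concentration can leave flakes that contain the two metals together. Any cell beneath one gains signal in both channels, which could explain her correlation without any compaction. Clear alveoli offer no reassurance, because silver can stain cells while also precipitating.

She should locate the doubly bright cells in an overlay of silver, iridium and histone H3. Shared specks lacking H3 would point to deposits. She should also calculate the Pearson correlation of per-cell mean iridium with H3, which ought to be positive. If deposits are present, dropping silver from the dataset will not repair the nuclear measurements, and she should repeat that sample on a fresh section.

Her keratin, actin and fibronectin channels can delineate the gland. For each one that stains well, she should subtract the 0.5th percentile, divide by the gap between the 99.5th and 0.5th percentiles, and clip to between zero and one. Their average, together with a nuclear channel, provides the segmentation input.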